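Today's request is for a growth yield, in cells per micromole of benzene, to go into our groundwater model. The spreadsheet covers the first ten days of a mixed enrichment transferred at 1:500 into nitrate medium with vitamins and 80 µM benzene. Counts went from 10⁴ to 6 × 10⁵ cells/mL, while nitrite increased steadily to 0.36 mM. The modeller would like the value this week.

What catches my eye is that nitrite never slows after this very dilute transfer. These ten days probably precede benzene degradation, with other organisms growing on medium additives. Dividing nitrite by 15 would give me 24 µM of supposed consumption when the truth may be zero. The new cells may not be degraders either, so neither half of the yield is usable. I will tell the modeller that today.

I need a longer, well-replicated run with benzene measured by gas chromatography, plus nitrate and nitrite. Controls will omit inoculum, benzene or vitamins in turn, since vitamins are only the suspected donors.

In each bottle I will find where nitrite stops matching nitrate loss and confirm that benzene falls from there. Only that interval counts. Degrader abundance will be total cells times their copy-number-corrected 16S fraction, with Peptococcaceae as my first candidates. Their increase per litre, divided by measured micromoles of benzene consumed per litre, gives the yield. Even background-subtracted nitrite could understate that denominator severalfold.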